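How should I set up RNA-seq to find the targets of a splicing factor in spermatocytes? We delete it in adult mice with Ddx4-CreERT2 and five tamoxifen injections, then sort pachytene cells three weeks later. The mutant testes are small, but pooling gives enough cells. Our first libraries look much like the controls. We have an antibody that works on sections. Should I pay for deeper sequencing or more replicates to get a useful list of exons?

Reset your harvest date first, by examining testes 0, 2, 4, 6 and 8 days after the final injection. Small testes with normal-looking RNA suggest that the deficient cells have already gone and you sorted those that escaped Cre. Spermatocytes can lose a protein within days, even without dividing. More reads cannot recover missing cells.

At each date, stage sections with peanut agglutinin and count SYCP3-positive, H1t-positive pachytene cells per tubule against tamoxifen-treated controls. Co-stain for your factor, then multiply the count by the negative fraction to estimate usable material. If count and fraction fall together while zygotene cells remain negative, that supports my explanation.

Sort on the earliest day when most target cells lack the factor and numbers are still about normal. That could be day 2, but timing is poorly established across genes, so trust your sections. Add TUNEL, because apoptosis can start before numbers drop and affect your exon list.

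Keep some tissue from every donor to verify depletion before pooling. Then spend the money on replicates.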